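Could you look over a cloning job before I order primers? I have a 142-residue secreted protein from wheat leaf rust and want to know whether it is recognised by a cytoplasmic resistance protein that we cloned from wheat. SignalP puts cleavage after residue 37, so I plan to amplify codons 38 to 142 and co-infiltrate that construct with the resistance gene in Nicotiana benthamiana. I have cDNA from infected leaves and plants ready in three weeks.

Order a few more primers. A predicted signal peptide much beyond 30 residues may include part of the mature protein. Losing just a few residues needed for stability or recognition can turn strong necrosis into nothing. Full length alone is also risky, because some effectors work only without their signal peptide.

1. Clone the entire spliced coding sequence, from start through stop.
2. Make full-length protein and deletions of 20, 26, 32 and 37 residues. For the deletions, add a start codon before nucleotides 61, 79, 97 and 112, respectively.
3. Run PrediSi too, and include its site if it differs.
4. Use one vector throughout. Infiltrate each construct with and without the resistance gene, beside a known recognised pair.

Reproducible necrosis that requires the resistance gene counts as recognition, whichever construct produces it. If full length beats your planned construct, suspect that you cut too far. If everything is negative, try resistant and susceptible wheat where feasible. These lengths rest on little evidence, so treat them as starting points.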